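Why would a DNA-removal column leave DNA behind? In sputum extracts, the probable answer is that bacteria survive a lysis buffer meant for human cells, keeping their DNA walled off. Crack them with small ceramic beads and the column does its job.

And why would a good antibody miss a protein that is present? In nematode larvae, an insufficiently digested cuticle shuts it out, and the digestion needed varies inexplicably between strains. Both procedures depend on a contact that the protocol takes for granted.

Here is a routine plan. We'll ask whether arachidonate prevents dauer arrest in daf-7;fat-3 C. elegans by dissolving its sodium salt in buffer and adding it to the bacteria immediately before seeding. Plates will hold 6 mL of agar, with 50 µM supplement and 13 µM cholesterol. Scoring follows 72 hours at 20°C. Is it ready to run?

This plan also assumes contact. The supplement is our reagent, and membranes separate it from the responding cells. If it stays on the wrong side, dauers persist and we dismiss a lipid that matters.

Our specimens must stay alive, so beads and enzymes won't serve. What works in this strain is methyl arachidonate, which reduces dauers at a dose where the free acid fails, presumably by penetrating better. The salt hasn't been compared directly, but becomes the same species as the acid in buffer and probably shares its weakness.

So revise the plan first. Replace the salt with 3 µL of 100 mM methyl ester in ethanol per plate, mixed into the bacteria, and give the controls 3 µL of ethanol.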